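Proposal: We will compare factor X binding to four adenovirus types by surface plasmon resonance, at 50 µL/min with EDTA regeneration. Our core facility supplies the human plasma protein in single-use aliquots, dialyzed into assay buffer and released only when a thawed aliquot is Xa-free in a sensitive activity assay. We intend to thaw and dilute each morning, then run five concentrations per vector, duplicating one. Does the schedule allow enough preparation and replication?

Review: Every replicate here shares a source, and an impurity in a shared reagent can produce differences that repeat perfectly. With plasma factor X, the concern is active Xa, which interferes with certain adenovirus types and so can skew a ranking. An uncharacterized stock would need 125 µM GGACK inhibitor for 30 minutes on ice, plus time for dialysis.

That interference requires active enzyme, however, and the facility tests for exactly that, in material thawed as yours will be. The inhibitor would have nothing to do, and the buffers already match. Keep the schedule as written, with same-morning dilution, five concentrations and one duplicate, and fit the reference- and blank-subtracted curves globally to a 1:1 model.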